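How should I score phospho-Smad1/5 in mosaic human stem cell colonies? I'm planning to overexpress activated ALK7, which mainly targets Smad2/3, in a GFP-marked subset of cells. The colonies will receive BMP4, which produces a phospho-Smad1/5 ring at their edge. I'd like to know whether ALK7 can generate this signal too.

Most people would look for bright GFP cells in the center, but that misses inhibition. Activated Baboon, a fly relative, erases wing pouch phospho-Mad, and if it does so by hoarding a shared partner, ALK7 could act similarly. Measure the GFP-to-neighbor intensity ratio within the ring against GFP-only mosaics stained alongside. Separately, deplete Smad2/3 with and without ALK7, then repeat with BMP type I receptors knocked down. Score a reduced ring ratio as inhibition, and credit ALK7 with producing any transgene-dependent signal that survives the receptor knockdown.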